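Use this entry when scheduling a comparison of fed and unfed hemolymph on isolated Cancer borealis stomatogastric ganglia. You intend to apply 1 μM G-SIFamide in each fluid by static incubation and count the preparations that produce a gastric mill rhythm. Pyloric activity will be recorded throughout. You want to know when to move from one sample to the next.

Change ganglia when you change samples. A single such incubation, or one at 10 μM in saline, largely prevents the peptide from producing another gastric mill rhythm. Limited evidence indicates that even 2–6 hours of washing does not restore it. The pyloric response remains, making it useless as a readiness check.

Count a response only when long inferior cardiac bursts accompany pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric activity. Allocate ganglia randomly to feeding state, give each one strong exposure, and compare the groups.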